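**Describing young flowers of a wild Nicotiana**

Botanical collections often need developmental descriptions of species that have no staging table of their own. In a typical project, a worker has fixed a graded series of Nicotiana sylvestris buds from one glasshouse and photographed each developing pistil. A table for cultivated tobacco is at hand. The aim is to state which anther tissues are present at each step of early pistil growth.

Describe the anthers and carpels of each bud independently, and order the buds by pistil length. A borrowed table bundles features that need not change together. Even in cultivated tobacco, slow closure leaves the carpels unfused for approximately two days after the inner tapetum emerges under short days. Reading anthers from carpels can then make them seem about a stage too young.

Cut longitudinal sections to measure pistils smaller than 3 mm and to inspect their tips. Contact alone does not establish fusion, because both epidermises may persist. In the same specimen, note sporogenous cells, inner tapetum and outer tapetum as separate characters. Draw the range of pistil lengths over which each character occurs, including all buds that fit two stages at once. Such buds expose weak markers. An external feature whose range extends both before and after an anther event cannot diagnose that event.

The tobacco interval is supported by little material and serves only as a warning. Establish the sequence afresh for each species and growing regime.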